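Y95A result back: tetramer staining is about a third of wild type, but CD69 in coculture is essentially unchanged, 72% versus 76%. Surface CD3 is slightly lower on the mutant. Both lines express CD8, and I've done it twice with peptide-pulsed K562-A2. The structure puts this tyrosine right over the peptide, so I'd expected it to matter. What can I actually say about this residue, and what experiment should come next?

You can say that Y95A reduces tetramer staining but that the tyrosine isn't essential for activation under these conditions. It may well contribute to binding, because a high peptide dose and CD8 can mask a substantial affinity loss. An overnight coculture, if you used one, can also let a weaker receptor catch up on CD69. Lower surface TCR could explain some of the staining drop, so first compare tetramer signal within a narrow, matched CD3 gate in your existing data, if you co-stained.

Next, titrate peptide from 10 µM to 1 pM in tenfold steps on both lines together, ideally sorted for equal CD3, and compare EC50s over three runs. Read at about four hours, checking that wild-type CD69 is above background but still rising. A rightward shift would show that Y95 contributes to sensitivity. If the curves overlap, repeat without CD8 to expose any compensation. A claim about affinity itself needs SPR with soluble receptors.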